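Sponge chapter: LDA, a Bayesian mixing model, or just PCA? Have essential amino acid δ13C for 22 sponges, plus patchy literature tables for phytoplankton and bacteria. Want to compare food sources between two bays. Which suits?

I'd use PCA, with a PERMANOVA to compare bays, since patchy sources won't support reliable diet proportions. Keep the essential amino acids common to all datasets, subtract each sample's mean, and overlay the literature sources without imputing gaps. Check dispersion and account for sponge species, which could otherwise pass for a bay effect.

Add LDA if you have roughly ten or more complete profiles per source and good cross-validation, remembering that its probabilities aren't diet fractions. A mixing model is worthwhile only if the sources separate clearly and enclose your sponges.

Symbionts can supply essential amino acids, so a bacterial signal needn't mean bacterial food. If you can afford more samples, run filtered particles from both bays.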